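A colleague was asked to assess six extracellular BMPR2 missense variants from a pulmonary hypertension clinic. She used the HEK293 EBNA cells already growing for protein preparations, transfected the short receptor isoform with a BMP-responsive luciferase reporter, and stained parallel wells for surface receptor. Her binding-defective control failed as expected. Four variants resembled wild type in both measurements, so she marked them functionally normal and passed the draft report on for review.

Readings like these arise when a variant is harmless, but they can also arise when the cell compensates for its defect. A protein-production line can give a faulty receptor normal signalling and surface expression, possibly by folding it better than other cells do. Her control cannot expose this, because a receptor that cannot bind ligand fails in any host. The evidence for such masking is thin, assay differences may contribute, and the folding explanation is untested. Even so, the four calls should wait for the following work.

1. Retest them in endothelial cells and an unrelated non-production line, such as a liver-derived one. This matters most.
2. Flag changes at glycosylation sites, cysteines and buried residues.
3. Give each host wild type, empty vector, benign variants, a binding-defective variant and, if available, a mild folding mutant. A host in which that mutant looks healthy cannot support normal calls.
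4. Establish a wild-type signal first. The short isoform helps when full-length receptor expresses poorly, but it cannot assess tail variants and it signals without added ligand. Keep DNA below saturation, serum-starve, and include unstimulated wells.
5. Correct for transfection efficiency and calculate (variant − empty vector)/(wild type − empty vector) within each host. Keep constructs, readout and timing the same, and measure surface receptor everywhere.
6. Set thresholds from each host's benign and pathogenic controls. Passing in both new hosts means functionally normal, and failing in both means damaging, whatever HEK293 EBNA showed. Anything else is host-dependent or indeterminate.
7. Where hosts disagree, compare surface-to-total receptor ratios and glycan maturation.

For now, her report should say that no defect was detected in HEK293 EBNA and that confirmation is pending.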